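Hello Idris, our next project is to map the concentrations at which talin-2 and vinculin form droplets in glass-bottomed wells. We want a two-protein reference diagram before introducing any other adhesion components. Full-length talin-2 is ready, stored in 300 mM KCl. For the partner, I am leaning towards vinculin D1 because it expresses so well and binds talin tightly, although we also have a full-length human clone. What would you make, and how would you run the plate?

Work from the full-length clone and install N773A, E775A, K944Q, R945Q and K1061Q together. That choice matters more than anything about the plate. D1 would give you empty wells, most likely because it occupies talin without bridging one dimer to another. Stopping at the well-known N773A/E775A pair would also disappoint you. Two head–tail contacts keep vinculin shut, and you need the three tail changes to release the one that pair leaves behind.

First, produce the mutant in bacteria. A SNAP–His tag at the C terminus lets you purify it and attach a dye. Use your talin-2 with its dimerisation domain present, since that supports the network. Talin-1 would give smaller droplets.

Second, work out the salt for each well. If your talin stock makes up a tenth of the volume, it alone brings 30 mM KCl. Concentrate or exchange the stocks as needed and balance the wells, or your concentration axis will also be a salt gradient.

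Third, mix the two stocks and dilute to final conditions of 50 mM KCl, 10 mM imidazole (pH 7.5), 1 mM each of MgCl2, EGTA and DTT, 0.2 mM ATP and 0.25% methylcellulose (4000 cP). Include an oxygen scavenger.

Fourth, explore equal concentrations of the partners between 1 and 6 µM, extending the range if necessary. Collect z-stacks after each well has spent an hour at room temperature, and sum the droplet volumes.

Fifth, distinguish liquid from aggregate by checking for spherical shape, fusion and photobleaching recovery. Compare equally old wells, because exchange slows over time.

Finally, reserve wells for wild-type vinculin and for your mutant with the talin-binding block A50I. Both should remain clear. Removing talin's dimerisation domain should sharply reduce condensation.

Should the whole plate stay clear, verify the vinculin before trying extra crowder. The diagram will describe this buffer and may not carry over to higher salt or cells.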